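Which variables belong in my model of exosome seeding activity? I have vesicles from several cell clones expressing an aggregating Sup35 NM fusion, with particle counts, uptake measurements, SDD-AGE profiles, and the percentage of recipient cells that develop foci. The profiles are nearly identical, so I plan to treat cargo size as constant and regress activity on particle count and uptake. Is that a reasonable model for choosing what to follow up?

Measure small oligomers before dropping size, because SDD-AGE can dissolve them or leave them unresolved. Treat intact, NM-matched exosomes in PBS with 0.005% glutaraldehyde for 15 minutes at 37°C, before any detergent. Quench with Tris, then run SDS-PAGE and immunoblot. Include exosomes carrying only soluble NM, which can smear even when their cross-linked lysate does not, so a smear alone cannot be scored as aggregation. If the fraction of signal in discrete oligomers varies reproducibly, consider it as a predictor. Keep particle count too, since a causal role for oligomers remains unproven.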